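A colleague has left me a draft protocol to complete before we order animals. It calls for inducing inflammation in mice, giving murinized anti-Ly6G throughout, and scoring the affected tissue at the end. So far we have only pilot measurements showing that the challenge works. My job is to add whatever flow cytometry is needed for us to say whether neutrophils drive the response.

The usual validation shows that neutrophils vanished and nothing else did, but that overlooks populations that expand. Murinized 1A8 can push monocytes up in blood and inflamed skin. They might stand in for the missing cells or shift the score themselves, so I couldn't trust either outcome. The evidence is slim and doesn't show that they change pathology, which means I should measure before assuming anything.

First, I'll add an inflamed, matched isotype group for each depleting antibody. Second, I'll schedule bleeds at baseline, 24 hours after each dose and just ahead of redosing, plus terminal tissue collection.

Third, the panel must work with Ly6G hidden by our injections. From live CD45+ CD11b+ cells, I'll select Ly6C-intermediate, Siglec-F-negative neutrophils, excluding CD115-positive cells in blood. For monocytes I'll use CD115 positivity in blood and high Ly6C in tissue.

Fourth, I'll use counting beads to get numbers per microliter and per fixed tissue area, then compute depleted/control ratios with confidence intervals. Shares won't serve, as they inflate by 1/(1−f) when a fraction f disappears.

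Fifth, passing means lasting neutrophil loss with monocytes materially unchanged at both sites, judged against the spread among controls. A broad interval isn't a pass.

Sixth, and most important for the budget, a monocyte rise commits us to repeating the experiment. I'd try rat 1A8 and recount everything, since it may not spare monocytes and can deplete weakly with long dosing or in C57BL/6 mice. Failing that, we'd validate a genetically neutropenic line the same way.

Matching effects would implicate neutrophils. Two null results would count against them, given substantial tissue depletion in both. A rat-only effect would hint at monocyte compensation, and a murinized-only effect would leave me unable to separate deeper depletion from monocytosis.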